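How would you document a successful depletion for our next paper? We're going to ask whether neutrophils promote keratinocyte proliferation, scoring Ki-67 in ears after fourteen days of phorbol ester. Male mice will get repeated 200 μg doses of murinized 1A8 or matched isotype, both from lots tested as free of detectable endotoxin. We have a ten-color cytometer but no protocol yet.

Contaminated antibody is the familiar fear in inflammation work, and your lot testing deals with it.

Think instead about what "successful" means when you delete one member of an interacting community. People usually ask whether the target vanished and whether its neighbors were spared. Both answers can be yes while a neighbor has flourished and is influencing the outcome.

Monocytes also release mediators that act on keratinocytes. More of them might hold Ki-67 up, hiding a neutrophil effect, or shift it in a way you would misattribute. And murinized 1A8, for reasons not yet understood, can raise blood and skin monocytes even as it removes essentially all neutrophils.

Define success, then, as lasting neutrophil loss with no material monocyte change in either direction. Among live CD45+ CD11b+ cells, separate the two using Ly6C, Siglec-F and, in blood, CD115, since Ly6G will be blocked. Plot cells per microliter at baseline and on either side of each dose, and cells per ear on day fourteen. Include confidence intervals, because a noisy nonsignificant difference doesn't demonstrate stability.

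If monocytes go up, withhold the Ki-67 conclusion until you have repeated with a regimen shown to keep them flat. Try rat 1A8, despite its poorer depletion, with its own isotype group and identical counts.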